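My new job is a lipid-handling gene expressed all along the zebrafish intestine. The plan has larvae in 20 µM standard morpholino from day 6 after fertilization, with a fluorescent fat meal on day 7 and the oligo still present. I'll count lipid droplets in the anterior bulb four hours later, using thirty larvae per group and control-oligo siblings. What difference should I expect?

The place where I'm scoring may not be the place where the reagent gets in. A tube can be bathed from end to end, yet only the cells that gulp its contents will collect much of an impermeant molecule. They can gather enough to overcome losses in vesicles, while the others remain effectively untreated.

In these larvae the gulping cells are mid-intestinal, and my droplets are anterior. I should expect little or no direct effect, even if the gene is essential to fat absorption. I could easily write off either the gene or soaking itself, with no grounds for either.

The bath does work within its territory. Ordinary morpholino at 20 µM, from day 6 for 24 hours before the meal and throughout it, gives partial but useful knockdown in pinocytic mid-intestinal enterocytes without injection, gavage or a carrier.

I'll keep the dosing and map that segment with fluorescein-tagged oligo in separate siblings, checking it against a two-hour soak in horseradish peroxidase at 10 mg/ml. Then I'll measure knockdown and count droplets there. Residual protein could still hide a phenotype, so a negative will remain inconclusive. For the question about the anterior bulb, I'll ask for a mutant.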